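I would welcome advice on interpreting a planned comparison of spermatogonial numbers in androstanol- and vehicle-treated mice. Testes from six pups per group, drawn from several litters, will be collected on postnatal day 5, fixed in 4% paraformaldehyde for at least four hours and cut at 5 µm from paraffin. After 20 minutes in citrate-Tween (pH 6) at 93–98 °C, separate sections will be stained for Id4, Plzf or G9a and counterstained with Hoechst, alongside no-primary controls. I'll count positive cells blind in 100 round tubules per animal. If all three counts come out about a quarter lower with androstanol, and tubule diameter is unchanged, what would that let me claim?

You could claim that androstanol-treated pups have about 25% fewer spermatogonia per tubule cross-section on day 5, as identified by three markers, provided the difference is clear against the variation between animals.

The main thing to weigh is whether cells could still be present but staining too faintly to count. With one marker, that would be a serious alternative. Here, though, you have three functionally different proteins: Id4 marks a stem-cell-enriched subset, Plzf marks the wider undifferentiated population, and G9a is a histone methyltransferase that is also present in differentiating spermatogonia. Their expression would each have to fall just enough to hide the same fraction of cells. Having fewer cells is a much simpler explanation. Variation in fixation or retrieval should add scatter without favouring either group, as long as both are processed alike.

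The unchanged diameter helps because it shows that you are comparing similarly sized tubule profiles, so general stunting of the tubules is an unlikely explanation. It is also compatible with the loss, since Sertoli cells make up most of the tubule at this age. Restricting counts to round profiles limits the effect of oblique cuts, and blinding protects decisions about borderline cells.

For the analysis, calculate one mean per animal for each marker, so that n is six per group, account for litter, and give each reduction with its confidence interval. The markers label overlapping populations in the same animals, so present them as consistent measurements of one effect.

Because all three fall by a similar amount, the pattern suggests a general reduction in spermatogonia, with no sign that the Id4-positive subset is preferentially affected. Whether it arises from less proliferation or more cell death would be the next question. A suitable sentence would be: "Androstanol reduced the numbers of Id4-, Plzf- and G9a-positive spermatogonia per tubule cross-section by approximately 25% at postnatal day 5, without altering tubule diameter."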